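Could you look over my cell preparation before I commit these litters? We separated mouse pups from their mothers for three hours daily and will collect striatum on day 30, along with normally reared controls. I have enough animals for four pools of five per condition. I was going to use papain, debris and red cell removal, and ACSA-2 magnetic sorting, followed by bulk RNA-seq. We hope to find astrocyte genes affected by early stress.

I would insert an anti-O4 column before your sort. As written, you risk sequencing a mixture of around 60% astrocytes and 35% oligodendroglia, which the cleanup misses and ACSA-2 beads bring along. If stress changes their abundance, you will get convincing but misleading hits.

1. Follow your cleanup with 10 minutes of Fc block and 15 minutes of anti-O4 beads, dosed as the supplier directs, at 2–8°C.
2. Wash and apply the cells in 500 µL to a prepared MS column on its magnet. Rinse three times with 500 µL and retain the entire effluent.
3. Spin that down, and only now begin ACSA-2 labelling and selection on new columns.
4. Stain a little of every pool for ACSA-2, O4 and viability. Adjust the bead dose or repeat depletion if O4-positive cells clearly exceed 5–10%.

Budget for approximately 85% astrocytes and 6% O4-positive cells. Support for that forecast is sparse, so compare depleted and undepleted halves of a spare sample first. Ask your core about ultra-low-input libraries, and verify any myelin or microglial hits by in situ hybridization.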